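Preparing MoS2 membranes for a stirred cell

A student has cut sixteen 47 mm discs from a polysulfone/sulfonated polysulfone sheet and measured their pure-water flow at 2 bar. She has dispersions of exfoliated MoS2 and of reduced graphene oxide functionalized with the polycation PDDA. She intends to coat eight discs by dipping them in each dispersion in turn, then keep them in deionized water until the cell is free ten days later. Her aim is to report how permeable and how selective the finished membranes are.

A flow reading describes a coating only if that coating is still attached, and electrostatic attraction does not always keep a fresh one in place. Moving the discs directly into water seems prudent, given that drying restacks MoS2 and closes support pores. Yet it can release part of the coating as a thin brown skin. The remedy is a short, incomplete drying, which is thought to tighten contact between the layers and their support.

The student should keep her nanosheet polycation and match its flake size to the MoS2. Free PDDA would roughly double the permeability lost on drying. Each dip should last about 15 minutes, at 0.5 g/L and pH 7, and be followed by a rinse. Nine bilayers is a sensible target, as films begin to delaminate past twelve or so.

The decisive step follows the last rinse. She should dry the discs at 60 °C for 10 minutes and only then submerge them. They should retain about four-fifths of their permeability. Leaving them to dry fully would ruin the support.

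Because the benefit has been judged only by eye, for one support and one drying schedule, she should leave four coated discs undried and inspect both sets for loose film and pale gaps after soaking. She should likewise dry four of her eight bare discs. For all four groups, permeability is the liters collected divided by the product of area in square meters, time in hours and pressure in bar. Any drop beyond that of the bare discs suggests restacking, and she should use the least drying that keeps the film attached.

Lastly, she should book the cell to measure steady-state polyethylene glycol rejection at both ends of the storage period, since even a stripped disc gives excellent flow. If rejection falls, she should look for peeling before suspecting oxidation.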